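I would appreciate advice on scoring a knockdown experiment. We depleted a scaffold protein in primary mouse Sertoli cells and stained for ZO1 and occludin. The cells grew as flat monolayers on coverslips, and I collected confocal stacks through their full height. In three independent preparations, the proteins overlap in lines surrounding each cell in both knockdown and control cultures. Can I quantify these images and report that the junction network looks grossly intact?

You can go ahead with the images you have. Overlapping staining gives false reassurance in testis cross-sections, where the network is sliced edge-on and its breaks are hidden. Your cells lie flat on coverslips, so you already see their borders face-on, and gross fragmentation would be visible.

Project each stack, hide the group labels, and count the fraction of cells with complete outlines across several fields. Compare conditions using each independent preparation as a replicate. If the counts agree with your impression, report grossly continuous junctional staining in these cultures.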